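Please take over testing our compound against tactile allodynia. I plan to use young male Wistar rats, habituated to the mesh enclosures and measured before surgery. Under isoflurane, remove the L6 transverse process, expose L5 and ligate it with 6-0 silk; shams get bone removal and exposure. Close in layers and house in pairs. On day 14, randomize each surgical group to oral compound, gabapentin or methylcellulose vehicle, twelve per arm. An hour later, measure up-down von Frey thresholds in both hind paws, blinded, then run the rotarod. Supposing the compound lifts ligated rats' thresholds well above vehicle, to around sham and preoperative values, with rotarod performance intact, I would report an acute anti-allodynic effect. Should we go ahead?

A higher withdrawal threshold can mean either less hypersensitivity or a reduced ability to move the paw. Sedation and weakness are therefore the main ways this experiment could flatter the compound. The rotarod follows directly after sensory testing, so it samples similar drug exposure. It can miss subtle impairment, but the opposite paw and compound-treated shams provide further checks for general suppression of withdrawal.

The surgery could also mislead. Removing the L6 transverse process injures nearby tissue and can irritate L4, which carries much of the remaining sensation from the paw. However, shams receive the same bone removal and exposure, and preoperative values would reveal whether they had become sensitive themselves. Serious L4 damage during ligation could weaken the paw and raise thresholds, but randomization after surgery makes it unlikely to favour the compound arm. Spontaneous recovery is similarly covered by the ligated vehicle group, and allodynia is normally well established at day 14.

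Up-down thresholds in healthy rats can sit near the top of the filament range, so matching sham values need not prove that sensation is fully normal. That would matter for a claim of complete reversal, but it does not undermine a large rise over vehicle. Testing at one hour could miss a slowly absorbed compound, although that would complicate a negative result rather than create a positive one. Gabapentin shows whether the assay can detect relief. The proposed claim also makes no promise about duration, mechanism or spontaneous pain.

None of these risks appears large enough to justify altering the design, so go ahead as planned. If the stated pattern emerges, it would support, with good confidence, an acute anti-allodynic effect at the tested dose in young male rats after L5 ligation.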